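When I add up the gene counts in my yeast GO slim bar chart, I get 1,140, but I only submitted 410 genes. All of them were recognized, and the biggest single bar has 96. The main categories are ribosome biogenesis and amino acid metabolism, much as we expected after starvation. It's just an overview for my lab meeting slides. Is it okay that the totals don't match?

Yes, that's normal. A gene can belong to several GO slim categories and is counted in each, so your 1,140 assignments work out to about 2.8 per gene, which is entirely reasonable.

For the slide:

- Label the axis "Number of genes" and add "n = 410; genes can appear in more than one category."
- If you prefer percentages, divide by 410, which makes your biggest bar 23%.
- Keep it as a bar chart, sorted by size, because a pie would imply that the categories don't overlap.

The bars show counts, so call these the most common categories. If someone asks whether they're enriched, that takes a separate test against all the genes you measured, but for an overview your chart is fine.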